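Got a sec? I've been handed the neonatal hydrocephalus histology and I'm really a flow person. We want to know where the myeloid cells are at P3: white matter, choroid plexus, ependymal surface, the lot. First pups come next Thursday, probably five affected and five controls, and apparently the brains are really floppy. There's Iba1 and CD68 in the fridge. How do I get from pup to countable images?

Fix and section the brains inside the skull, which cuts fine at P3 and supports the ventricles and plexus.

- Decapitate, remove the skin and jaw, and fix in 4% PFA for 24 hours at 4°C.
- Sink in 15%, then 30% sucrose, and freeze in OCT on dry ice.
- Cut 20 µm coronal sections onto charged slides and dry for an hour.
- Block in 5% serum with 0.3% Triton. Apply Iba1 (about 1:500) and CD68 (1:200, different host) overnight, then secondaries and DAPI.
- Take 20x confocal stacks at four matched levels.

Count nucleated Iba1 cells blind, per area for white matter and plexus and per length for ependyma, averaging per pup. Score CD68 within those cells. Practice on a spare pup before Thursday, and if ventricles tear, try 30 µm.

Cryosections can shed ventricular surface macrophages in embryos, and possibly at P3. Check ependymal counts against a spare brain's 500 µm vibratome slices, re-embedded in agarose before staining to hold those cells.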